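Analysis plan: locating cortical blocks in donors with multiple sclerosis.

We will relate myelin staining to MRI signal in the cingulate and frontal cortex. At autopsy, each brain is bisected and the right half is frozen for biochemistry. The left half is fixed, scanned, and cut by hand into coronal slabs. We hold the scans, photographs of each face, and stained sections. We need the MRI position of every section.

Each face will be fitted as one gently curved surface. That model can fail when a whole brain is cut, because the fissure opens or closes and the hemispheres probably slide past each other, leaving an abrupt change in MRI depth. Such material calls for two fits and a blend. Our specimens are scanned and cut as single hemispheres, so one mask and one mapping are appropriate.

1. We will mask the specimen in 3D, convert each photograph to grayscale, and downsample it to MRI resolution.
2. We will compute modality independent neighborhood descriptors, which encode each pixel's similarity to its eight neighbors, in the photograph and resampled MRI. A bounded, gradient-free optimizer will minimize the summed Euclidean distance between them.
3. We will search rigid poses over about 20 mm of depth and 30° about each axis, refining the best candidates from coarse to fine resolution.
4. We will fit a 3D affine transformation.
5. We will fit in-plane displacements at about 32 evenly spaced control points, interpolated with Gaussian radial basis functions.
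6. We will optimize all three displacement components together, allowing at least 6.5 mm in depth. This step remains essential, because a lone hemisphere still bends, and in-plane warping only distorts anatomy sampled at the wrong level.
7. We will refine each stained section directly against MRI within about 2 mm of depth, since sections come from beneath the photographed face. This refinement will be linear, because featureless tissue invites exaggerated warps.

After each fitting stage, we will overlay the photograph's gray-white boundary on the resampled MRI. A differing anatomical pattern will prompt a new depth search. We will also inspect the Jacobian, reviewing any folding or local size change well beyond about 10%. Accuracy on real photographs is not well established, so we will report error at independent landmarks.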